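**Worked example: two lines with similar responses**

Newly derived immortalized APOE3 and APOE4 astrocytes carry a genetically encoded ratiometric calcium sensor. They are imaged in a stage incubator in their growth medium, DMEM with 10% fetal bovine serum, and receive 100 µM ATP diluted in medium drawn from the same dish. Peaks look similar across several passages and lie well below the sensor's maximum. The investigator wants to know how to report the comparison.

Similar peaks can mislead when astrocytes have been transferred to plain saline, B27 medium or medium with lipoprotein-deficient serum. In immortalized cells, a few minutes of withdrawal can raise the APOE3 response to the APOE4 level and conceal a difference of two- to threefold. Here, however, complete serum surrounded the cells before and during stimulation, and adding ATP did not dilute it. Withdrawal cannot explain the similarity, and the sensor had room to register larger signals.

The ordinary analysis therefore applies. Subtract background from each channel, form the ratio, and subtract each cell's resting value from its peak. Average the cells within each dish and then within each passage, since cells sharing a dish are not independent replicates. Report the difference between genotypes with a confidence interval based on the passage means.

If that interval includes zero, state that no peak difference was detected in these lines in complete medium. Its limits show how large a difference remains plausible. There is no need to repeat the recordings in another bath to support this conclusion.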